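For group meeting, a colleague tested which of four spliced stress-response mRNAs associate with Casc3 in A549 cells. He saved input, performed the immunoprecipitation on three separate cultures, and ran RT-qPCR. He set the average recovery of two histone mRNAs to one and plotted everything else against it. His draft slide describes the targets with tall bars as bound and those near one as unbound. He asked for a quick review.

The "unbound" calls are unsupported. Casc3, like eIF4A3, crosslinks above control to intronless RNAs, histone messages included, so matching them could mean weak binding.

Repeat the experiment, giving an equal portion of each lysate the same amount of matched irrelevant antibody. Replot every amplicon as its Casc3 percent input divided by its own control percent input, showing the histones as test transcripts with no-RT controls. Some groups find particular intronless RNAs negative, so the correction might be small. Confirm any negative by showing near-control recovery that does not drop when Casc3 is depleted.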